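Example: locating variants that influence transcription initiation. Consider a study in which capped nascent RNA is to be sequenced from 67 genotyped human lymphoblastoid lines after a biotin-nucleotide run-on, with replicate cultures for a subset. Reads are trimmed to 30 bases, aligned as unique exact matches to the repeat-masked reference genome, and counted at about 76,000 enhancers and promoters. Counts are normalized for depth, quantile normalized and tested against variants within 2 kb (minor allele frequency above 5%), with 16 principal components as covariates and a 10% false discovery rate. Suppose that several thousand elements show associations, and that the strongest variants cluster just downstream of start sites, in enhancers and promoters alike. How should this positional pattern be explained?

I start with what a count physically represents: a capped RNA whose first 30 bases match the reference perfectly and uniquely. It therefore depends both on how often transcription starts and on whether that person carries the reference sequence across those bases.

If a variant lies within that stretch, every read carrying the alternative allele has a mismatch and is discarded. With identical transcription, reference homozygotes, heterozygotes and alternative homozygotes would give counts of roughly two to one to zero from that start site. Other starts in the element dilute the loss, but where one start cluster dominates, the effect will exceed most real regulatory effects. Repeat masking does nothing to recover these reads. Normalization and principal components cannot remove a local effect that tracks genotype, and false discovery control will pass it because the association with counts is real. Replicate cultures will reproduce it.

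Could biology give the same pattern? Initiator and downstream core promoter sequences do influence initiation, so some variants here probably matter. But if none did, I would still expect very strong associations within about 30 bases downstream, in enhancers and promoters alike. At roughly one common variant per 400 bases, 76,000 windows of 30 bases contain about 5,700 variants, enough to supply a large share of the hits.

I would therefore explain the clustering primarily as reference mapping bias. I would expect the reference allele to be almost always the higher one, and the enrichment to fall sharply near base 30. The remedy is to realign to personal genomes or use mismatch-tolerant alignment with allele-swap filtering, or else exclude, in every individual, start positions whose reads overlap a variant. Only the positional enrichment that survives retesting should be attributed to initiation.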